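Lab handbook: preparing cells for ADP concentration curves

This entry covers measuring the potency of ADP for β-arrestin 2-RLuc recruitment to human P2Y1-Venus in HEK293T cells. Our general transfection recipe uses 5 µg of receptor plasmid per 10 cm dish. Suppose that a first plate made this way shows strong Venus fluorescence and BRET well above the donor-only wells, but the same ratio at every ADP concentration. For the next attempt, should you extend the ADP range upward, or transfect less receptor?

Transfect less receptor. At high expression, P2Y1 has already recruited arrestin by the time you add ADP, and this conceals the response. A higher ADP concentration does nothing to remove that baseline.

1. Set up dishes with 5 µg, 500 ng and 50 ng of receptor plasmid. Tenfold steps cover enough ground for a first screen, and the top dish links the results to your earlier plate.

2. Give every dish the same amount of arrestin plasmid, and check that the luminescence is constant. A change in donor level would confuse the comparison.

3. Make a fourth dish with tagged arrestin only. You need it to tell how far each baseline is raised.

4. Treat cells from each receptor level with vehicle, 10 µM ADP or 10 µM MRS2179, and read after 15 minutes. ADP tests whether the signal can rise, while MRS2179, an inverse agonist, tests whether the existing signal can be reversed.

5. Compare vehicle with the arrestin-only cells, then compare each ligand with its own vehicle. The baseline changes with expression, so one shared vehicle value would mislead you.

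6. Look for a high baseline that MRS2179 lowers, together with an ADP response that appears in the dishes with less receptor. These two findings show that expression was hiding the agonist. It is normal to lose the MRS2179 effect at the low end.

7. Repeat the transfection before settling on an amount, since the curves need a dependable rise. Record that amount with your results, because a detectable response is not necessarily ADP's whole effect.

Do not count on apyrase as a shortcut. The baseline persists when this enzyme degrades ADP in the medium.

Run the ADP curves at the level that gives the clearest reproducible increase, and retain the 5 µg recipe for inverse agonist experiments.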